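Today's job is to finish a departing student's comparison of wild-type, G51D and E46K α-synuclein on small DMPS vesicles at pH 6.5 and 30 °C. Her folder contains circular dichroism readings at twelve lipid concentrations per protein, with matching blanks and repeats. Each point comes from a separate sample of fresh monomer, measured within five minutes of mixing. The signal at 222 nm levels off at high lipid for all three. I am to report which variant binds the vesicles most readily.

These proteins on DMPS make me ask whether I can trust a plateau. In unshaken aggregation assays, the mutants can look quiet for 200–300 h before far exceeding wild type in thioflavin T fluorescence. Ranking that behavior takes at least 400 h, with structural checks.

But her samples were only minutes old, and her curves level off with added lipid. They describe monomer folding into a helix on the membrane, long before those slow fibril changes occur. Weeks of incubation would only mix aggregation into a binding measurement. I can analyze this as a normal titration.

I will subtract the matching blanks, normalize for protein concentration and calculate the bound fraction as (θ − θfree)/(θbound − θfree). Here θ is the signal at 222 nm, θfree its lipid-free value and θbound its saturating value. Then I will fit a binding model that allows for lipid depletion, inspect the residuals, and report apparent dissociation constants and lipids per protein with their uncertainties. The measurements in the folder are the right ones for the job.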